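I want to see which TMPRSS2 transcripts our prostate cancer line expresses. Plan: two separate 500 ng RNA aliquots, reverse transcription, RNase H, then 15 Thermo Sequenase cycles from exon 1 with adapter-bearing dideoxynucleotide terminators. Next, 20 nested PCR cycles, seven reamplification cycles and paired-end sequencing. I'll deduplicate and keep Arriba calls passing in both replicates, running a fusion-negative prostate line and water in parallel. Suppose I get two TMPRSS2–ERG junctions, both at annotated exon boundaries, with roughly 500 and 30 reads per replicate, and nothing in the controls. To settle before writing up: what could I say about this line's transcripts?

Both junctions fall exactly on annotated exon boundaries, which is the signature of splicing. Template switching during reverse transcription or PCR can create chimeras, but usually at short stretches of shared sequence, with no particular preference for splice sites. To explain these calls, it would have to join the same two exon pairs in independent reactions while sparing the negative line. TMPRSS2 and ERG are not paralogues, so misalignment is also implausible, and the blank water control argues against reagent contamination. Even the 30-read junction is convincing, given that it survives deduplication and appears in both aliquots.

I can say that this line expresses at least two TMPRSS2–ERG fusion transcripts, most simply explained by alternative splicing from one rearranged gene. I'll name the exons joined in each and report the read counts. The 500-read form is probably the major one, although after this much amplification the roughly 17-fold difference is only a loose guide to abundance. The description covers transcripts containing the exon 1 primer site, as far as the reads extend.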